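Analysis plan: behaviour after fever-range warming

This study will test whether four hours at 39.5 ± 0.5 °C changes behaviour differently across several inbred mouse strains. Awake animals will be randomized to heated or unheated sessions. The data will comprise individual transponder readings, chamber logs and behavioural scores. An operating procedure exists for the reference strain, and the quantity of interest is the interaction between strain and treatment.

Exposure will be matched on body temperature, because a common chamber setting could disguise overheating as an interaction. Requirements can differ by about 5 °C (C57BL/6J needs 38.5 °C, while the cooler-resting C58/J needs 33.5 °C), so baselines will not guide settings.

As these values are provisional, each strain will be piloted in two or three closely monitored mice, from 33.5 °C upward. Increases of 0.5–1 °C will follow only below-target plateaus, with removal and cooling at 40.5 °C or distress. We will fix and report each setting once all individual traces remain in range.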